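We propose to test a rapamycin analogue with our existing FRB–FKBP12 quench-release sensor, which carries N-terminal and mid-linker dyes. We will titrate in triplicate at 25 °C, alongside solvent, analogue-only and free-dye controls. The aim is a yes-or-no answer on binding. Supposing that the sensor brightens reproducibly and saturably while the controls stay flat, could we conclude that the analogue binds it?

This design carries an extra source of quenching, and quenching that survives binding can shrink a sensor's response. In this domain pair a linker dye does reduce the brightening, possibly because the dyes quench each other in both states. That is why a new sensor should start with one N-terminal dye followed by tryptophan-rich FRB.

The loss may well occur here, but the proposal asks only what a clear positive would mean. Unreleased quenching could hide binding, but it cannot create a saturable, ligand-dependent rise. With those controls flat, the conclusion would hold. Use the existing sensor, run the titration as written, and fit the usual four-parameter logistic curve.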